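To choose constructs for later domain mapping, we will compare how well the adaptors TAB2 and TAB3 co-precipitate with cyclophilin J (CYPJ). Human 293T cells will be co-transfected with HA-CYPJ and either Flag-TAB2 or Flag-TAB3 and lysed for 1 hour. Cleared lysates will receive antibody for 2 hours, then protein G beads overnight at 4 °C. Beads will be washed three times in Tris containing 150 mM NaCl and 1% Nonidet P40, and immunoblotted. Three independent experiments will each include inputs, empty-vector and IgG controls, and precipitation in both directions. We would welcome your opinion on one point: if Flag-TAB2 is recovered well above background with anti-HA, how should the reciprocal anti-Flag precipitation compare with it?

I start from the fact that both precipitations sample the same complexes. If anti-HA brings down Flag-TAB2 well above the controls, some TAB2 is associated with CYPJ and survives the overnight incubation and washes. Those conditions are identical in the other direction, so the complex should survive there too.

I wonder first whether anti-Flag could fail to reach its tag in the complex, or displace CYPJ. That would require the tag to be buried or very close to the binding surface. A short terminal tag on a large, flexible adaptor is usually accessible, so I think this unlikely.

Relative abundance matters more. Each direction reports the fraction of the partner that is bound, multiplied by the efficiency of bait capture. If small, soluble CYPJ were in tenfold molar excess, a complex containing 20% of the TAB2 would contain only 2% of the CYPJ. Differences like that are plausible after co-transfection, and the two blotting antibodies also differ in sensitivity. This could readily change band strength, but would erase a strong association only if expression were very lopsided or detection poor.

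I also consider antibody light chain, at about 25 kDa, because HA-CYPJ should run near 20 kDa. A 12–15% gel should separate them, and the IgG lane will reveal any interference. A directly conjugated anti-HA would solve it if necessary.

So I expect anti-Flag to recover HA-CYPJ clearly above background, confirming the association, though not necessarily with the same intensity or percentage of input. I would run the experiment as planned and compare TAB2 with TAB3 within each direction, using partner recovery relative to input and to precipitated bait. Their shared Flag tag makes the anti-HA precipitation the most direct comparison. A construct that is positive both ways is a sound starting point for mapping, whether the contact is direct or bridged.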